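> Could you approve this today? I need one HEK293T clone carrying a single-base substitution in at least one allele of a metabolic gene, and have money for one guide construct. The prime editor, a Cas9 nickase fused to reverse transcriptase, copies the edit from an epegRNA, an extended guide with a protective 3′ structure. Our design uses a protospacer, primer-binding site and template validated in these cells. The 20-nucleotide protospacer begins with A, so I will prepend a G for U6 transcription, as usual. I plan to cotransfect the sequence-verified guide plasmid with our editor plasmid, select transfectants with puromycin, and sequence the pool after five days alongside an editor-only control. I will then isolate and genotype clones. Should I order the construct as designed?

There is money for only one construct, so what matters is whether the validation carries over to the exact RNA this plasmid will make. The protospacer, primer-binding site and template have worked in these cells. I am taking on trust that an added G leaves their behaviour intact.

If it didn't, how would that happen? A 21-nucleotide spacer would be damaging if it moved the nick, because the primer-binding site and template would then be out of register. But Cas9 positions its nick relative to the PAM, and the G sits at the far end of the spacer. The nicked strand, its pairing with the primer-binding site and the copied edit should all stay the same. An unpaired G could trim activity a little, though I know as a matter of general practice that ordinary prime editors usually tolerate it. Some high-fidelity Cas9 variants are fussier, but nothing here suggests one is being used. Omitting the G or replacing the A offers no clear gain.

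Could the protective structure interfere instead? It lies beyond the primer-binding site at the 3′ end, so it is not copied into the genome. Misfolding is conceivable, but such motifs generally help by limiting degradation, and I have no specific reason to suspect this one.

Then I should ask whether a modest loss of efficiency would cost the goal. Only one clone with one edited allele is needed. HEK293T cells often carry extra copies of a locus, which would complicate editing every allele but does not hinder this aim. Their weak mismatch repair tends to favour small substitutions, and remaining wild-type copies would probably cushion a metabolic cost. Puromycin enriches for transfectants, and sequencing the pool against the editor-only control will show roughly how many clones to pick before that effort is spent.

None of these objections holds up well enough to justify changing validated parts, and I think the plan is very likely to deliver the clone. I approve ordering the construct today as designed, with the prepended G.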